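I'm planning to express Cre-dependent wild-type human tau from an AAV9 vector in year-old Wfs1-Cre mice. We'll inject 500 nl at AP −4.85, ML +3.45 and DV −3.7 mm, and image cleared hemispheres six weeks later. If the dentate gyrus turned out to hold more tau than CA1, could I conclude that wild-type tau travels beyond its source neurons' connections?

That inference takes the cells' wiring from a single marker, and markers often cover more cell types than their first description included. CD4, for instance, is a familiar T-cell label, yet in rat spleen it also marks many B cells. If your Wfs1 cells include dentate-projecting neurons, ordinary transfer would masquerade as escape from the circuit.

Wfs1-Cre doesn't guarantee a CA1 destination. With AAV2/6 and P301L tau, DV −3.3 gives CA1-selective spread, whereas your depth favours the dentate, perhaps through stellate cells. Your vector and ages differ, so I can only suspect the same. Inject a matched Cre-dependent reporter at both depths and co-stain for Wfs1 and reelin. If axons from −3.7 enter the dentate molecular layer, direct connections could explain your result.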